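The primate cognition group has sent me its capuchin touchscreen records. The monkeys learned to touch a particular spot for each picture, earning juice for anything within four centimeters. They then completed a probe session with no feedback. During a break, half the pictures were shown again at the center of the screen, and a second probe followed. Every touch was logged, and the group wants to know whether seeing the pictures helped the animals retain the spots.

My first thought is that juice never demanded precision. A monkey could learn a spot three centimeters off and always get paid. If a picture reactivates anything, it is presumably that private spot.

Scoring from the programmed center could therefore obscure retention. A touch three centimeters east followed by one three centimeters north has moved over four centimeters with no change in error. No baseline-error correction will reveal that movement.

So my main score will be drift between probes, sqrt((x2 − x1)² + (y2 − y1)²). I'll remove first-probe touches with errors over two standard deviations above the animal's mean, and match reshown and other pictures on initial error.

I am borrowing this reasoning from people, where the sensitivity benefit is itself uncertain, so I must check that capuchins keep their offsets. Across all pictures together, most animals should have lower mean drift than mean second-probe error. Otherwise I'll rely on error.

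Then I'll subtract each animal's mean drift for reshown pictures from that for the others and test against zero, reading positive values as stabilization. Accuracy goes beside it, since a monkey can be consistently wrong.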